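Enzyme sequencing is meant to reveal which sugar ends a chain: if a specific enzyme removes it, the chromatographic peak moves. Bovine testis galactosidase works on ordinary standards but spares galactose attached to another galactose in zebrafish eggs, so that sugar goes unrecorded.

Similarly, staining for S100B finds astrocytes well in the middle of the mouse corpus callosum, while many towards its edges lack the marker and go uncounted. Each tool covers less than its successes suggest.

**Exercise**

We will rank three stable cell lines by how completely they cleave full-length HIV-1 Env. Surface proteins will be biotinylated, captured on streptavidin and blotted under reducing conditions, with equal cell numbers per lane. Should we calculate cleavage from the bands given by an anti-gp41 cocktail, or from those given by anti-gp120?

**Solution**

A fraction requires seeing every form, since an unrecognised one counts as zero. Free gp41 matches the ordinary sugar or central astrocyte, while precursor may be the exception. All three lines could then look fully processed. For surface proteins this remains a suspicion, with no known mechanism.

Choose anti-gp120, because on virion blots a cocktail can stain gp41 intensely yet miss probable gp160 near 140 kDa. Test your upper band with the membrane-proximal external region antibody 2F5 at 2 µg/ml, if its epitope is present, beside known gp160 and parental cells. Complete PNGase F digestion should leave precursor near 90 kDa and gp120 near 60. Once the bands are assigned, rank by lower/(lower + upper).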